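Washed beads carrying the kinase aPKC, stalled on its substrate, let go of it within minutes when given ATP alone. The regulators of release therefore look unimportant. Isolation has probably emptied the kinase of ADP, whose slow departure is the step that they seem to speed up.

Ribosomes offer a better understood example. EDTA splits them into subunits by removing magnesium, but it also slackens their RNA, so that certain proteins fall off and stay near the top of a gradient. A true ribosomal protein then looks like a bystander. In both cases, I want you to see, the preparation loses something that the original particle held.

That brings me to your plan.

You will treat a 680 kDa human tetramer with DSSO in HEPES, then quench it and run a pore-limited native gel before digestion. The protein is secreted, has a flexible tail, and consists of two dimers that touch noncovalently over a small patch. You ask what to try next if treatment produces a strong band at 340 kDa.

Your gel is the counterpart of the washing or the EDTA, and that patch is what may give way. You would see more dissociation than the tube contains, and might throw out a good batch. Unlike the kinase, though, your complex has no missing ingredient to reload, so you need a different measurement.

DSSO can leave a complex assembled in solution but liable to split during native electrophoresis. Perhaps modified lysines weaken the interface; that is untested, and how often it happens is unknown. Put quenched and untreated protein through the same size-exclusion column, at similar concentrations in physiological buffer. Choose a resin that separates 680 kDa from half and twice that mass. If the two elute together, collect the treated peak and digest it. If the dissociation proves real, save the well-resolved tetramer fractions, and discard the batch only if too little is left. Should few links join the dimers, remember that a small patch may offer few lysines to join.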